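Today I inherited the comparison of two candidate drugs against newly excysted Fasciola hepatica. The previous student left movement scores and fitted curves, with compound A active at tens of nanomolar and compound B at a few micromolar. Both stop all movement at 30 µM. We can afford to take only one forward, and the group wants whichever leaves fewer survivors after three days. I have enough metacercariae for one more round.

My first impulse is to choose A, but what did those curves measure? They tell me how little drug stops movement. A juvenile can stay paralysed and alive for days at around a thousand times its motility IC50, which is about where 30 µM sits for A. B might kill more, or neither might kill. For now I will record the numbers moving, label both IC50 values as motility inhibition, and put survival down as "not determined".

Spending my last parasites on better movement curves would leave me equally ignorant. I need a readout that works in an animal that cannot move.

I will run both compounds at matching doses in replicate wells, with solvent controls. Our strain is susceptible to triclabendazole, so 40 µM for 72 hours can be my killing control. I will follow movement to 72 hours, always against that day's solvent wells, because the controls may grow livelier.

The dyes must be ready before the last reading. I will immediately wash those same flukes three times with phosphate-buffered saline at 37°C, then add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. After 20 minutes in the dark at 37°C, I will capture both fluorescence channels.

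I will look at the controls first, needing green in solvent and red in triclabendazole. Then I will tally green without red as viable, red without green as dead, and ambiguous animals on their own line. For each dose I will calculate 100 × viable / examined and show the counts and replicates apart from motility. Those numbers will decide the comparison, provided the gap is larger than the scatter between wells.

Any still, green flukes go down as immobilised but viable at 72 hours. I cannot say they would recover or infect. If parasites are left over, I will test recovery by washing out the drug and culturing them further.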